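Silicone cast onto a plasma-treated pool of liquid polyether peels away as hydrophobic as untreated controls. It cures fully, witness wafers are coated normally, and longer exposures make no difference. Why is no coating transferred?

My best bet is that the pool is too deep, so the skin never closes or breaks under the silicone. PEG-400 should be only about 20 to 30 μm deep, probably so the skin's wrinkles can rest on the dish floor. A witness wafer proves that material arrives, but not that it forms a transferable skin, and the lack of improvement with time argues against the film simply being too thin.

Treat a clean dish with air or oxygen plasma for about a minute, weigh it and flood it immediately. Drain it tilted face down under vacuum for about an hour, which also degasses it. Reweigh, aiming for 2.2 to 3.4 mg/cm². Other polyethers may differ, so test several depths.

Check that the liquid covers the dish throughout the run. Polyether can retract into puddles, especially on untreated plastic. The coating then sticks to the exposed dish, and the silicone peels off it bare.

If depth and coverage are right, the deposit may dissolve or disperse in the liquid before it can join into a skin. Longer exposure then just adds more material to the pool. Try a higher deposition rate, keep the dish cool, or use a more viscous polyether.

Alternatively, a skin forms but is swept aside during pouring or left behind on peeling. Pour degassed silicone gently and soon after deposition, let it gel at room temperature before heating, and release it by soaking in water.

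One sacrificial dish should separate these. Inspect it under glancing light straight after treatment, then draw a needle across it. Dry areas mean dewetting, while nothing to wrinkle or drag suggests no skin. If it is clear or only locally cloudy, first drain the next dish longer. A closed, matte skin points to the transfer step, so look for flakes in the release water.

Bear in mind that a hydrophobic surface does not prove that nothing transferred, since hydrocarbon films can wet poorly too. Stretch a piece under a microscope beside a control. Fine cracks or wrinkles reveal a stiff coating, in which case try argon plasma before deposition to help attach the polyether, or a more oxygen-rich gas mixture.

If the liquid remains troublesome, deposit onto a dried polyvinyl alcohol film, cure the silicone on that, and dissolve the carrier in warm water.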